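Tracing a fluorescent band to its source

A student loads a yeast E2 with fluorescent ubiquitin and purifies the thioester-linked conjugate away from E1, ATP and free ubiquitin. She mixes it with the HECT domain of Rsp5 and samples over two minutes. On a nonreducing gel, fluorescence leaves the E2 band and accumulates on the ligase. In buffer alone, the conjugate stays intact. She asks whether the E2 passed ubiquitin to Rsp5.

In a complete cascade, product equals ubiquitin routed through the E2 plus ubiquitin arriving by any other route that the E2's presence encourages. Omitting the E2 can erase both terms, so separating them requires a charging assay and a catalytically dead E2.

Here, all ubiquitin starts on the E2, and no E1 or ATP remains to reactivate any that is released. The second term is therefore zero. Label gained by the ligase equals label lost from the E2, less any released into solution. Her straightforward reading holds, and she can report transfer.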